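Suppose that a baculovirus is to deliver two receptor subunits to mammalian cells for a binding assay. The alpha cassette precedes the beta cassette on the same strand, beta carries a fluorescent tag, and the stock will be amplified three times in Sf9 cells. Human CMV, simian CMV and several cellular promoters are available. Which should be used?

Choosing both CMVs would bracket a dispensable gene with similar, co-oriented sequences. In replicating DNA, such sequences can recombine and excise what they enclose, probably needing only brief runs of matching bases.

Alpha would be lost while tagged beta remained. Fluorescent cells would then bind little ligand, and a sound receptor might be judged inactive.

In adenoviral vectors, human and simian CMV can all but eliminate an intervening gene within three passages, despite only about 61% identity. That evidence is limited, and for baculovirus it supports a suspicion only. Avoiding the pair is cheap, however. Use human CMV for one subunit and the unrelated EF1α promoter for the other, with different polyadenylation signals. To settle whether the stock is intact, measure the ratio of alpha to backbone copies by quantitative PCR after the last amplification, and compare it with that of the starting bacmid.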